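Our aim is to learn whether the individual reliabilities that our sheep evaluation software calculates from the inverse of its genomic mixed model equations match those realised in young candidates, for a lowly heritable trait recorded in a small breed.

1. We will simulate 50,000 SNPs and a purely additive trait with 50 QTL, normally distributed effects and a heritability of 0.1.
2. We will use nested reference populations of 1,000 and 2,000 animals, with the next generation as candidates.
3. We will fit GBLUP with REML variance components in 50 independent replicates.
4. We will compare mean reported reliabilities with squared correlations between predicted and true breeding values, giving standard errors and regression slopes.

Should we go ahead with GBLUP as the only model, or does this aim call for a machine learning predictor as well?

The reliabilities under test come from the prediction error variances in the inverse of the GBLUP equations, so they are claims about GBLUP's own predictions. A machine learning predictor would have different errors and no corresponding entry in that inverse. Whether it predicted better or worse, I would learn nothing about whether the software reports its own accuracy correctly.

I do pause over the 50 QTL, because GBLUP spreads variance across all 50,000 markers and a sparse method might predict better. But GBLUP's error variances depend mainly on getting the covariance among breeding values right, and with additive effects and dense markers in a small breed I expect that to hold reasonably well on average. If imperfect tagging makes the reliabilities optimistic, that is a finding the study is meant to deliver. There is also no dominance or epistasis for a more flexible model to uncover.

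Next I ask whether the comparison could show a mismatch that is not the software's fault. Correlating predictions with phenotypes would do so at this heritability, but the outline uses true breeding values. The candidates belong to the next generation, so the fit is not being judged on its own training animals. A squared correlation ignores predictions that are too widely or narrowly spread, but the regression slopes will reveal that. It also ignores error shared by all candidates, which individual reliabilities include, though I expect this to matter little one generation from a reference population of this size, with no selection described.

With a heritability of 0.1 and 1,000 records, REML estimates will be noisy, and the reported reliabilities will move with them. Real users face the same uncertainty, so it belongs in the test. Fifty independent replicates should separate a practically important average bias from that scatter, and the nested populations allow a paired look at whether agreement improves with more records.

I am confident the design fits the aim, and I would go ahead as outlined with GBLUP as the only model.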